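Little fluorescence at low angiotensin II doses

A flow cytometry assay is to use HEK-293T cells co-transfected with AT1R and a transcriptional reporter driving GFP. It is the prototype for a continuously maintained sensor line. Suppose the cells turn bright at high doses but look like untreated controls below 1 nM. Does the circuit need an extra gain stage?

Check how the receptor was delivered before changing the circuit. An AT1R transcriptional sensor in HEK-293T cells has an EC50 over two orders of magnitude higher after transient co-transfection than in a selected pool with the receptor integrated. Of the two, only the pool reaches the subnanomolar physiological range.

Why should delivery matter so much? Uneven plasmid copy numbers may distort receptor levels and background, or selected cells may carry more functional receptor on average. Neither explanation is confirmed, and the remedy is the same under both.

To correct the problem, integrate AT1R with Sleeping Beauty and apply antibiotic for about ten days. Transfect the GFP reporter transiently into the uncloned pool. Collect a complete dose series on the cytometer, fit the EC50, and compare fluorescence at your required doses with untreated cells. Do not treat plasmid titration as a substitute, because brighter cells at a high dose do not demonstrate a lower EC50. Leave the gain stage unbuilt until the pool's curve shows a need for it.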